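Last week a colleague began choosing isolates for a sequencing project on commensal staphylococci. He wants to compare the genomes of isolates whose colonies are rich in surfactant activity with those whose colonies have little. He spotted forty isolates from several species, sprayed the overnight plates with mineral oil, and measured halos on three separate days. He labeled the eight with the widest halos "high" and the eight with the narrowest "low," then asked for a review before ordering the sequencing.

The order should wait until the groups have been checked with colony extracts. These species may make different phenol-soluble modulins, and a halo favors whichever ones travel best. An isolate labeled "low" could hold abundant activity at the colony, probably because its peptides dissolve poorly. The genome comparison might then track surfactant mobility while being interpreted as activity. Measuring on three days simply repeats that bias.

Nobody knows how common such reversals are, and the best extract could come from the middle of his list, so he should reassess all forty.

He should spot 5 µL of each culture onto duplicate 1.5% tryptic soy agar plates and grow both for the same period, such as 18–24 hours at 37°C. One plate is oiled and photographed at once, and its halo is measured outward from the colony edge. From the other, he scrapes the colony into 500 µL of sterile water and vortexes it for 10 seconds. He then rests 20 µL on flat Parafilm, photographs it at one minute, and records the diameter, with water and 1% SDS as references.

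Several unvalidated refinements are reasonable here. He can adjust unequal suspensions to a common optical density, check background with a nonproducer, and express spreading as (sample − water) / (SDS − water). Twofold dilutions can resolve extracts that level off at the top. With at least three independent cultures, he should rank each assay separately, allow ties within error, and plot one against the other. Isolates that disagree need retesting, and their scores should never be averaged.

Since his question concerns activity in the colony, the drop ranking should define the groups, with halos reported alongside. Isolates that are high in both assays or low in both make the clearest choices. He should describe the trait as water-recoverable activity, because extraction may be incomplete and neither assay measures peptide concentration.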